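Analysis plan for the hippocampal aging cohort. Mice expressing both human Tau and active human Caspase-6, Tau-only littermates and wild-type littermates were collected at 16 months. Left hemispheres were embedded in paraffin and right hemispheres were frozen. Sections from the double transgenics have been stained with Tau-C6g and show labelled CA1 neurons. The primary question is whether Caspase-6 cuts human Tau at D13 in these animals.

The primary readout will be a denaturing western blot. Staining will be described only as immunoreactivity, since Tau-C6g also labels paraffin sections of mouse brain lacking its epitope.

The standard will be about 200 ng of recombinant human Tau treated with 330 ng of active Caspase-6 at 37°C for one and four hours. It will run alongside undigested Tau, about 20 µg of lysate per mouse, and a Caspase-6 digest of heat-soluble protein from Tau-only brain. Tau-C6g will be titrated to distinguish digested from intact recombinant Tau. Parallel Tau12 and total Tau blots will check that the digests have lost the N-terminus while retaining Tau.

Positivity requires a Tau-sized band missing from wild-type brain and undigested Tau. Attribution to Caspase-6 further requires more signal than in Tau-only littermates.

Animals without a band will be classed as inconclusive, because the antibody can recognize the standard yet miss cleaved Tau from brain. Supporting evidence is sparse and sensitivity in vivo is unestablished, so the brain digest will be shown with every result.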